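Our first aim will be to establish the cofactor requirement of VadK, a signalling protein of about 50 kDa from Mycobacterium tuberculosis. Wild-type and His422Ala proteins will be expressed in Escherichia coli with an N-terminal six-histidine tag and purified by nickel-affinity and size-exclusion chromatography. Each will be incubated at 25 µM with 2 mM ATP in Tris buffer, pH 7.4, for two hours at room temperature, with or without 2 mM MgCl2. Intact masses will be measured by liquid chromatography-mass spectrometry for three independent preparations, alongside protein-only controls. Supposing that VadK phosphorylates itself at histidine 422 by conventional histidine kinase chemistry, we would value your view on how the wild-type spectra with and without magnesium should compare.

Let's follow the phosphate. It starts on ATP, which is in eightyfold excess, and conventional transfer to histidine needs a divalent metal. Could metal carried through purification support the magnesium-free reaction? Size exclusion should leave only traces, so we expect little activity, provided that its buffer contains no magnesium. EDTA would check any residual signal.

Next the phosphate reaches His422. A small N-terminal tag is unlikely to prevent this, and it is present in every sample, so it should not create the difference.

Finally, our phosphohistidine passes through the column, where acid can release it as inorganic phosphate and leave unmodified protein. To erase the comparison, that loss would have to be nearly complete. A few minutes in dilute formic acid is more likely to cause partial loss, so we should keep samples neutral until injection and use a short, cool run.

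With magnesium, we should therefore see a wild-type species about 80 Da heavier, readily resolved at 50 kDa and probably accompanied by unmodified protein. Without magnesium, the spectrum should resemble the protein-only control, with little or no shifted peak. His422Ala should stay unshifted in both conditions, and we should treat the measured phosphorylated fraction as a likely underestimate.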